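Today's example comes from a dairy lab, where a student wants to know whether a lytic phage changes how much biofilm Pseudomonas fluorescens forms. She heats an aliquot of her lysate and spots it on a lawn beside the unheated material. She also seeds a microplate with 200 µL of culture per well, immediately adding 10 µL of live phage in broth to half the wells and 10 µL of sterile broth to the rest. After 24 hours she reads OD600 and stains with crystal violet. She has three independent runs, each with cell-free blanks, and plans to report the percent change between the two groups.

Before we divide by anything, let's ask what went into the wells in the denominator. Trouble can arise when they receive heat-inactivated phage stock. That material can increase biofilm even though it cannot infect, and a raised baseline shrinks apparent stimulation and inflates apparent removal. Findings differ between labs, so anyone using such a control should test it against plain medium.

Now, where did our student's heated aliquot go? It went onto a lawn, and none of it entered the microplate. Her comparison wells received an equal volume of sterile broth. Her plan is therefore sound, and we can work through it as she intended.

First, take one run and subtract the mean stain reading of its cell-free blanks from every well. This removes the contribution of dye that sticks to the plastic.

Second, average the corrected phage wells and call that P. Average the corrected broth-treated wells and call that U.

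Third, calculate 100 × (P − U) / U. A positive value means more attached biomass with the phage preparation, and a negative value means less.

Fourth, repeat this for the other two runs, using each run's own U. Report the three percentages with their mean and spread. Her sample size is three, because wells seeded from one culture are technical replicates.

Fifth, put the OD600 readings beside the staining. A phage added at inoculation can reduce suspended cells while increasing attachment, so darker wells would not prove that infection had failed. If the result surprises her, she can use microscopy to look for dead cells and extracellular DNA, which may help cells stick.

Finally, word the conclusion to match what was added. She used a lysate, so her percentage describes the whole preparation, including any debris. She can report it that way with no further correction.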